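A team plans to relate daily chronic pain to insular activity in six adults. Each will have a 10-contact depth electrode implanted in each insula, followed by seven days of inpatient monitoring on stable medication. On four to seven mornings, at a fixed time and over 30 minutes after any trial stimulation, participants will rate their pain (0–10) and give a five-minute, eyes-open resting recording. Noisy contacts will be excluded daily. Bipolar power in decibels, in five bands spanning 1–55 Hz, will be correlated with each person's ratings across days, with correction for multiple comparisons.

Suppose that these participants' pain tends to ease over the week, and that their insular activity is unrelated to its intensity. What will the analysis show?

Your recordings fall in the week when tissue is recovering from implantation. Oedema, electrode impedance, postoperative slowing and sleep are all changing, so power can drift independently of pain. Bipolar referencing and excluding noisy contacts won't remove local drift, and decibels merely turn a gain change into an offset.

Because pain also trends, even a small drift matters if it is steady relative to daily scatter. As a rough illustration, if pain and power each correlate with day at 0.8 in magnitude, they will correlate with each other at about 0.64 without any connection. Multiple-comparison correction doesn't remove that bias.

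However, so few mornings make significance hard to reach. Seven points need a correlation of about 0.75 before correction, and about 0.96 with Bonferroni correction over 90 channel-band tests.

You will probably see sizeable spurious correlations, positive where power falls over the week and negative where it rises, often consistent across neighbouring contacts. Most will fail strict correction, but the smoothest trends may pass and resemble a pain biomarker. Include day as a covariate and check for the same drift in impedance and any contacts outside the insula. Separating pain from time convincingly will need several ratings and recordings daily, capturing rises as well as falls, or recordings after the electrodes settle.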